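A biologist who finds no sugar-binding proteins after three rounds of phage selection may wrongly decide that the library contains none. Each round can enrich binders only modestly, possibly because they grip weakly and their phages multiply slowly. Rare ones may need six rounds or more before they turn up in a small sample.

Likewise, the enzyme β-galactosidase, injected into the fluid cavities of a mouse brain, seems a day later to have missed the hippocampal neurons. Staining lies mostly around vessels. By two days the neurons stain too, the wait possibly reflecting slow transport through tissue.

The mechanisms differ, but both experiments stop at a customary point, while success is still on its way.

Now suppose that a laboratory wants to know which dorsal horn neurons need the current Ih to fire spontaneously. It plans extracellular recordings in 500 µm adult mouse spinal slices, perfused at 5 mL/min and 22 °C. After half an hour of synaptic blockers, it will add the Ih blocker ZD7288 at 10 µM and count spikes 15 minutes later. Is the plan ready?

Here too, a single cutoff suited to faster circumstances will lump late responders with nonresponders. Minutes of exposure correspond to selection rounds, and a promptly filled bath says as little about deep neurons as enzyme around vessels does. Cells that keep firing through partial block will be called resistant, and dependence will be underestimated.

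The size of the delay has to be measured. In thick adult spinal slices at room temperature, nearly complete block can take 70–90 minutes, probably partly because the drug penetrates slowly. The laboratory should therefore apply it for 90 minutes and count spikes in the last five, with matching vehicle recordings. Because that timing rests on few cells, it should also track Ih by voltage clamp at the same depth, temperature and flow, and set the final exposure where block flattens near completion.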